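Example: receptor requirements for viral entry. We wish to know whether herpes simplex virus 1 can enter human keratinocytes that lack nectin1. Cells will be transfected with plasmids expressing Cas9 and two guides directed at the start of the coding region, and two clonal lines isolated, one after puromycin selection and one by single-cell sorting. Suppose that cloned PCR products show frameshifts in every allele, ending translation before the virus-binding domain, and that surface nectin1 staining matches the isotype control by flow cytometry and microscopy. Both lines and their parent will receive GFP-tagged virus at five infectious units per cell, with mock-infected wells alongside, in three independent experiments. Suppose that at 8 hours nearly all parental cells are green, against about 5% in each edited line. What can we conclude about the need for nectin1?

Let's start with the size of the effect. At five infectious units per cell, we expect about 99% of parental cells to be infected. Getting only 5% corresponds to an effective multiplicity near 0.05, so susceptibility has fallen roughly a hundredfold, assuming the cells behave alike.

Could those few green cells be using nectin1 that our staining misses? A little receptor can go a long way, so staining alone wouldn't settle it. But every allele is frameshifted before the virus-binding domain. We would need a rescued product that still carries that domain and reaches the surface, or contaminating parental cells, to a similar extent in two separately isolated lines. That is unlikely, and the agreement between lines also argues against a clonal quirk.

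We should also ask whether GFP reflects entry, since it requires viral gene expression. Nectin1 is a known surface receptor for gD, so a later block is a poor explanation, and eight hours leaves little time for secondary spread.

So we conclude that nectin1 is needed for efficient entry into these keratinocytes, but is not absolutely required. A small fraction is infected by a nectin1-independent route, plausibly through HVEM, although this experiment doesn't identify the receptor.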